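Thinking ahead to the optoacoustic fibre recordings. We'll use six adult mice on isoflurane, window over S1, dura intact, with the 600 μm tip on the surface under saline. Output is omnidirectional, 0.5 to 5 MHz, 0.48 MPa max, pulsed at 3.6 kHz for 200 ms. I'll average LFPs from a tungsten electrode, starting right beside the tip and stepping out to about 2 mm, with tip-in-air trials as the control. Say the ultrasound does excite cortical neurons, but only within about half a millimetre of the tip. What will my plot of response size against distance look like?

Pressure from a small omnidirectional source falls roughly as one over distance, so the directly driven patch should dominate nearby recordings. LFPs spread through volume conduction and local connections, which will soften its edge.

The thing I'd weigh is hearing, since mice can hear 3.6 kHz and lifting the tip into air also removes conduction to the cochlea. To flatten your plot, though, an auditory response in S1 would have to rival the local one. The cochlea is several millimetres away, where this diverging field is much weaker, 3.6 kHz is at the insensitive end of mouse hearing, and isoflurane dampens the spread of sensory activity. Moving the electrode also leaves the sound at the ear unchanged, so any auditory contribution should be a small, later, fairly even background, which wouldn't create a peak centred on the tip.

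Expect the largest response beside the fibre, a steep fall over roughly the first half millimetre, and a small tail approaching baseline by 1 to 2 mm. The tip-in-air trials should stay near baseline throughout.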